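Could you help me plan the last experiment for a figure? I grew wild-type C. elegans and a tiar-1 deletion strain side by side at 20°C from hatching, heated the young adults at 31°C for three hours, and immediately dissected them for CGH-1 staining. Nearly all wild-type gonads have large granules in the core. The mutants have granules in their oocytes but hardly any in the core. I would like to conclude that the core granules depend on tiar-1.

Your conclusion is reasonable, and what remains is ordinary replication. Empty cores beside responsive oocytes can also arise when worms grow up at 24°C, which would matter if the mutant had lived in a warmer incubator. Both of your strains developed at 20°C, and the wild type responded well, so that explanation does not apply. Your pattern is the one expected from losing tiar-1.

1. Confirm the deletion by PCR.
2. Repeat on separate days with the same culture conditions, picking mid-L4 larvae 18–20 hours before treatment.
3. Heat sealed, seeded plates of both strains together in the 31°C bath for three hours, and leave a plate of each at 20°C.
4. Dissect and fix straight away, alternating which strain goes first.
5. On coded slides, assign each core to the large, small or no-granule class, ignoring the P granules around nuclei. Tally oocytes separately.

Plot the fraction in each class for every replicate. You can then report that large heat-induced core granules require tiar-1 under these conditions, while CGH-1 granules still form in oocytes.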